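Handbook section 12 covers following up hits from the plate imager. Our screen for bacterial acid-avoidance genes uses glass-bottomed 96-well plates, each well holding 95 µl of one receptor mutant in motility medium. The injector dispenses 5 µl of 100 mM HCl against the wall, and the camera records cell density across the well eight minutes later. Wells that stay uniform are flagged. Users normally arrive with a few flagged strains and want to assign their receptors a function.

1. Titrate fresh and spent medium to the mixed dose (stock concentration × added volume / total volume, here 5 mM). The injector may acidify the entire well, so a flagged strain may still steer normally. Complementation, salt and buffer controls cannot distinguish these possibilities.
2. Retest with a microinjection needle releasing 25–100 mM HCl at about 0.4 picoliters per minute into 270 µl. This is the essential step, because it sustains a gradient without changing bulk pH.
3. Record at 30 frames per second, from five seconds before insertion to 30 seconds after, to capture immediate escape. Include wild type and a motile, nonchemotactic strain, whose clearing would reveal excessive flow.
4. Express swimmer counts as percentages of the pre-insertion mean, so that different densities are comparable. Compare at least three movies per strain.
5. Include combined deletions, even of unflagged receptors, because redundant sensors cover for each other.
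6. Until then, record hits as "required for redistribution after bulk acid addition." They may reflect real functions in prolonged acid exposure, but gradient sensing remains untested.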